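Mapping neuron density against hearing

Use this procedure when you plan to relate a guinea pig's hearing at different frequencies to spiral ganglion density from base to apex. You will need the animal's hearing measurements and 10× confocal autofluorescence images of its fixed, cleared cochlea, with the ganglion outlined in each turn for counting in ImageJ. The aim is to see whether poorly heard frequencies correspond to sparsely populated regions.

1. Count with the ITCN plug-in from UC Santa Barbara's Center for Bio-Image Informatics, entering 0.1 in its threshold field. This comes close to hand counts over the whole cochlea. The ImageJ website's ITCN, which lacks that field, averages about 1.6 times the hand count and inflates the map from base to apex.

2. Count cells over 17 µm across and at least 8.5 pixels apart. These values are workable at 10×, but check the spacing against your image scale, because pixel sizes differ.

3. Establish the version and threshold of any earlier map you include, and record your own. A change of download alone can resemble neuron loss.

4. Treat an isolated peak or dip cautiously, because individual regions can read high or low even at 0.1.

5. Do not rescale turns counted with the fieldless version. The factor needed ranges from roughly 0.5 to 0.7 between turns, so one multiplier would leave the profile distorted. Recount those images as in step 1, then plot density against hearing.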